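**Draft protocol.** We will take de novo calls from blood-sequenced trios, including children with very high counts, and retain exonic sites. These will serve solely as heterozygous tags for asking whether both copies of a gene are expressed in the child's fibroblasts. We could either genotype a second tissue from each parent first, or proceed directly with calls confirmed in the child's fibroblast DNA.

**Comments.** Calling something new because a comparison sample lacks it is risky, since the sample may have lost it. A deletion in a dominant clone of a parent's blood makes inherited variants look de novo, clustered in one region, and can falsely suggest germline hypermutation.

That may well happen among your high counts. However, it misleads only about a variant's origin, and you need only a site at which the child's two copies differ. An inherited heterozygote tags a transcript just as well as a new one, so take the second route.

1. Confirm heterozygosity in the child's fibroblast DNA.
2. Count RNA reads for each allele.
3. Compare the RNA ratio with the DNA ratio, keeping sites from high-count children on the same terms as the rest.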